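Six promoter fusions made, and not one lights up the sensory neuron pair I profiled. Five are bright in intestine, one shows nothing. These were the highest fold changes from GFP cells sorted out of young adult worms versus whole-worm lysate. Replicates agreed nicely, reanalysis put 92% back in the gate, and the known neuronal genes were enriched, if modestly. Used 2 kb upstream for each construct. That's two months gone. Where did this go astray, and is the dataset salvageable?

Most likely, intestinal material entered every sort and topped the ranking. Against whole-worm RNA, abundant transcripts exclusive to co-sorted cells can outrank real markers. Gut granules autofluoresce, so contaminants pass reanalysis too. The data are probably salvageable.

1. Run non-transgenic worms through the same gate, and inspect your reporter for real gut GFP. Autofluorescence calls for gating GFP against a red channel, while gut expression needs a second neuronal colour.
2. Look up your six genes in CeNGEN. If they are intestinal, filter the whole list against it and rerank, searching as deep as your pair's known markers. If they are neuronal, suspect the constructs, since 2 kb can miss enhancers and the unc-54 3′ UTR encourages gut background.
3. Test the next candidates by smFISH before cloning.

If few survive filtering, re-sort with the corrected gate and compare against sorted pan-neuronal cells. Gut material can still slip through, so check intestinal transcripts by qPCR before profiling.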